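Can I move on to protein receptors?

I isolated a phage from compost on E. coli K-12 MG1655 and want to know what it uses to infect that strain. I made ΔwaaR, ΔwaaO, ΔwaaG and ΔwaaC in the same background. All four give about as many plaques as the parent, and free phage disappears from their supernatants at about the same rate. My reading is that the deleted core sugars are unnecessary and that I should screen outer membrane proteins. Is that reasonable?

Yes, it is. A panel like this misleads when the parent carries O-antigen. Shortening the core then strips off that layer too, which can uncover a protein and give the phage a route it never had in wild type. Your parent is MG1655, which already makes no O-antigen. There was no such layer for the deletions to remove, so the parent is the right reference and you can read the panel directly.

Carry on in the usual way.

1. Record each efficiency of plating as the titre on the mutant divided by the titre on MG1655, using independent cultures as replicates.
2. Report the adsorbed fraction as 1 − (supernatant titre / cell-free control titre) at each time point. Since both plating and binding resemble the parent, the sugars you removed are dispensable under your conditions.
3. Spot serial dilutions on single knockouts of the common receptors, including ompC, ompF, ompA, lamB, fhuA, btuB, tsx, fadL and tolC. If you borrow these from a collection, compare them with that collection's own parent.
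4. Titre any resistant strain properly and measure its adsorption. About 0.01 phage per cell for 20 minutes is a reasonable start, adjusted to your parental time course. Losing a receptor will usually reduce binding as well as plaquing.
5. Supply the gene on a plasmid and confirm that infection returns.
6. If no knockout is resistant, select spontaneous resistant colonies and sequence them. The phage may use a protein you did not test, or either of two proteins.

Word the conclusion to match what you deleted. A waaC mutant still has lipid A and Kdo, so the panel says nothing about those. It does support saying that infection of MG1655 does not require the core heptoses or outer core sugars, and a protein is the sensible next candidate.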